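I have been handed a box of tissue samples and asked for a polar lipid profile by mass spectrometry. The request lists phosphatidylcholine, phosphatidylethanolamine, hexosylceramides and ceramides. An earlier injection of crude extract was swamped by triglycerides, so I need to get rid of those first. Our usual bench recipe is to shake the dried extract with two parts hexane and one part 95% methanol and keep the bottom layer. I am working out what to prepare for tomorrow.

Ceramides are on the list, and that makes the recipe's 5% water matter. They partition like cholesterol, so I would lose over half their signal compared with dry methanol, with no reason to think shorter chains would escape. At 2% water I should lose only about a quarter, still shed most of the fat, and keep the other requested classes. I will carefully make up 98% methanol, partition once at 2:1, and add deuterated ceramide before extraction. Those losses are rough guides, so I will check both layers of a pooled sample.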